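How can a working delivery vehicle look useless? Load a small batch of cell-derived vesicles with fluorescent cargo, then ultracentrifuge them to remove the excess. Almost all the signal can vanish, probably because few vesicles are recovered. A routine handling step can lose the target before measurement even begins.

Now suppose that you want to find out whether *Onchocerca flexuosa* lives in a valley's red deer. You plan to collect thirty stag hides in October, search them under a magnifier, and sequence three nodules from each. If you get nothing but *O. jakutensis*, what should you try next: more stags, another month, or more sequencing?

Each of those choices comes after skinning, which, like the spin, decides what reaches your bench. The mechanism here is anatomical. *O. jakutensis* nodules peel away with the skin, while *O. flexuosa* nodules mostly sit tight in the fascia over the back muscles. You could sequence every nodule on every hide and still wrongly declare the valley clear.

The vesicle researcher can skip the spin. Your deer will be skinned regardless, so go and see what remains. Get there before trimming, keep each hide with its carcass, and search both, following the fascia from shoulder blades to sacrum and checking the thighs. Identify worms from each surface by morphology and sequence. Until then, report *O. flexuosa* as inadequately sampled.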